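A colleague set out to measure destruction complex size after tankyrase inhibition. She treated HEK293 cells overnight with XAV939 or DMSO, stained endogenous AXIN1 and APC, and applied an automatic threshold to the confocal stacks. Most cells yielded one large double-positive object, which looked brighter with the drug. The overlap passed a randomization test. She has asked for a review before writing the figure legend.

The legend should wait for an E1B-55k co-stain. HEK293 cells constitutively express this adenoviral protein, which draws AXIN1, APC, DVL2 and tankyrase into a perinuclear aggregate, typically one per cell and 1–4 µm wide, even at endogenous levels. The proteins really are together, so randomization cannot expose the problem. Tankyrase inhibition also brightens AXIN1 in the aggregate, which could explain her drug effect.

These bodies are not equally evident in every lab, and neither location nor size identifies them. She should test her own cultures as follows.

1. Repeat both treatments with E1B-55k staining. If antibody hosts clash, use direct conjugates, or pair E1B-55k with AXIN1 on parallel coverslips.
2. Set the E1B-55k threshold on cells that lack it. Segment in three dimensions and fill enclosed holes, because an unfilled shell could miss the AXIN1 inside. Base the margin on resolution and channel registration error. Inspect the overlays, since this rule has not been benchmarked.
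3. Label overlapping AXIN1/APC objects as E1B-associated. Remove them before thresholding the rest, so that their brightness does not hide faint foci.
4. Deplete E1B-55k with two independent siRNAs beside a control, and verify by immunoblot at about 72 hours. Dependent bodies should largely disperse. Mask any residual E1B-55k rods, which can retain tankyrase.
5. Stain γ-tubulin together with E1B-55k. Bodies can overlap the centrosome, including after this kind of treatment, and whether those involve E1B-55k is unsettled. Check whether they survive knockdown.
6. Score at least 100 cells per condition, listing aggregates, other foci and diffuse signal separately.
7. Repeat the comparison in an unrelated line with intact WNT signaling and no E1B-55k, because masking cannot release trapped protein.

The legend should call the remaining foci candidate complexes. Native complexes may be below confocal resolution, so diffuse staining does not show that they are absent.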